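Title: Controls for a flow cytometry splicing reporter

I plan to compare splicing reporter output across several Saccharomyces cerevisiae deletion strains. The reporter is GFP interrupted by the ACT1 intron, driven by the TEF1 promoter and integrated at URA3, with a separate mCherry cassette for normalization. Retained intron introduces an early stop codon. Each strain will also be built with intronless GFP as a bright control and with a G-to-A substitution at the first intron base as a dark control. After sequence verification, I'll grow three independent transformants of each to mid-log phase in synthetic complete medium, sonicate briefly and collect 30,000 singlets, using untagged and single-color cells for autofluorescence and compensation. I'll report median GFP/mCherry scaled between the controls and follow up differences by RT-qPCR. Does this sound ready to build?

A deletion could change GFP output without changing splicing, so the useful test is whether any such effect would escape both reference constructs. Changes in TEF1 promoter activity, translation, cell size, fluorophore maturation or mCherry expression should also affect intronless GFP. Since that control is rebuilt in every strain, scaling should largely remove them.

Nonsense-mediated decay is a less obvious candidate because it acts on the retained-intron transcript and spares the intronless one. A deletion that weakens this pathway could raise unspliced RNA considerably. However, the early stop codon prevents that RNA from making full-length GFP, so its accumulation should add little fluorescence. Any leak from readthrough or downstream initiation should also appear in the matched dark control. The G-to-A substitution is suitable for that purpose: although it can permit the first chemical step of splicing, it effectively blocks productive exon joining.

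Sensitivity also deserves consideration. The ACT1 intron has consensus signals and is spliced efficiently, so mild defects, or defects specific to weak introns, may leave output unchanged. Stable GFP also averages over recent generations. These features would matter for a claim about all introns or rapid responses, but the stated aim is to compare this reporter's output in steadily growing deletion strains. Strong expression from an integrated cassette should provide ample separation from autofluorescence.

The remaining blind spot is an intron-dependent effect on transcription, export or nuclear RNA turnover, which could shift the reporter while both controls looked normal. That is possible for some deletions, but it would still be a real difference in reporter output. The planned RT-qPCR is the appropriate next step for examining whether spliced and unspliced RNA have changed in a way consistent with altered splicing.

The constructs are ready to build as planned. The risk of a misleading comparison appears low, and confidence is fairly high, because each strain supplies its own bright and dark references and the reported quantity stays within what fluorescence can support.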